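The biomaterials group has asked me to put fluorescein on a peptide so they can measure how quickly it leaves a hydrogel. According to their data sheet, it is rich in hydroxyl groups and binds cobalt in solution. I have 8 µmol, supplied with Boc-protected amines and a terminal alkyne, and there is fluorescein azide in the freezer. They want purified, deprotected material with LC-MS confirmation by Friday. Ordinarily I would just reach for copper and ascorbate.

The cobalt entry changes my recipe. Binding of any transition metal tells me to give copper a ligand before it meets the peptide. Protection has dealt with the amines, yet all those hydroxyls and backbone amides remain. Because peptide will far outnumber copper, they could take the whole catalyst out of action and hand me back untouched alkyne.

First, I'll dissolve the peptide and 16 µmol of azide in 1 mL of DMF under argon. Separately, I'll combine 1.6 µmol of copper(I) iodide with 1.6 µmol of 2,2′-bipyridine, to be added along with 3.2 µmol of sodium ascorbate. These catalyst quantities are educated guesses.

I should also remember that the precedent is narrow and other labs have had mixed outcomes. Sequestration is only the likely explanation, and bipyridine may simply preserve copper(I) or make it work faster. I'll therefore try two small aliquots first, scaling the additions down and omitting bipyridine from one.

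After two hours at room temperature, I'll inject samples, moving to 60°C if conversion is low. The expected neutral mass, M, is alkyne plus azide, so I'll search near m/z M + 1 and (M + 2)/2. The alkyne signal should fall, and the new peptide peak should absorb like fluorescein.

If things stall, I'll find out why straight away by running the azide against a simple alkyne in two vials, one also containing peptide. Two failures would implicate oxygen or my reagents. Failure only with peptide would send me to small trials with extra copper-bipyridine, THPTA or TBTA.

With product confirmed in the main batch, I'll run a C18 column using 10–90% aqueous acetonitrile with 0.1% TFA. The Boc groups come off in concentrated hydrochloric acid and isopropanol, 1:3, over two hours at room temperature. A final C18 run gives me the material to hand over.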